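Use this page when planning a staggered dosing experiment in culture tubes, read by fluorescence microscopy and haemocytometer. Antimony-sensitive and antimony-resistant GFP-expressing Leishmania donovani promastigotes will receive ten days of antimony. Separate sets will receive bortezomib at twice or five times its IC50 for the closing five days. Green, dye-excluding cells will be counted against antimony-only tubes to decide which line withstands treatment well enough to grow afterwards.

1. Wash independent tubes from every group into drug-free medium, however they stain. Nearly blank resistant cultures regrow, while healthy-looking sensitive ones mostly fail to within three weeks. Growing versus arrested controls most likely contribute to this inversion.

2. Check weekly for motile promastigotes, since staining cannot establish recovery.

3. Hold negatives for six to eight weeks. Their cells may be either permanently unable to divide or temporarily stalled.

4. Rank the lines at each dose by tubes regrown divided by tubes washed, at day 21 and at the final inspection.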